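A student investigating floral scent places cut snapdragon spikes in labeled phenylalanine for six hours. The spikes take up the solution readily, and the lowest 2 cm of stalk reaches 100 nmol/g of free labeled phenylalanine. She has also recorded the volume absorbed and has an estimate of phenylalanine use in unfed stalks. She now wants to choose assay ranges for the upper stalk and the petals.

Question 1. What range should she try for the upper stalk?

She should center it near one-twentieth of the basal value, or 5 nmol/g, and cover about 0.2–150. Lignifying tissue beside the cut can apparently remove phenylalanine before it travels far. In Arabidopsis, the expected drop is around twenty- to thirtyfold, even with rapid uptake and evenly distributed native phenylalanine.

Question 2. Why shouldn't she subtract unfed consumption from uptake and divide by tissue mass?

That treats all unexplained label as evenly spread free amino acid. Lignin production seems limited by phenylalanine supply, so a fed stalk may consume far more than an unfed one, and other products and organs take a share too. The answer could be two orders of magnitude too high.

Question 3. What must she check before relying on her range?

The ratio is tentative even in Arabidopsis and may differ in snapdragon. She should rinse successive 2 cm pieces from pilot spikes, quantify labeled and unlabeled pools, and revise the standards. Petals need their own pilot because stalk values may not predict them.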